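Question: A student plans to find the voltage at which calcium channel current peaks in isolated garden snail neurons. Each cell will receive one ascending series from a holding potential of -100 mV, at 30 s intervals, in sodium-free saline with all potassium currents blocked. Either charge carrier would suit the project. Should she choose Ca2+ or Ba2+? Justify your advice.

Model answer: The usual objection to Ca2+, that it activates potassium currents, is removed by the blockers.

The design does, however, reuse one specimen for every point and trust a pause to restore it. Where restoration fails, losses accumulate and an apparent maximum tends to move toward the settings tested first.

Ba2+ currents that wane with repeated pulses have been reported in snail neurons. If hers do so, she will probably place the peak too negative. Ca2+ is the better starting choice, subject to confirming that repeated steps give equal responses.

The precedent is Trichoplax CaV2, whose Ca2+ currents are stable while its Ba2+ currents shrink despite 60 s rests at -100 mV. A 50 ms prepulse to -200 mV immediately before every step stops this unexplained decay. Should she later need Ba2+, she must test that remedy in her neurons, repeating +10 mV steps with and without it in each ion while monitoring leak. If it steadies declining Ba2+ peaks without changing Ca2+ currents, she should include it in every sweep for both ions.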